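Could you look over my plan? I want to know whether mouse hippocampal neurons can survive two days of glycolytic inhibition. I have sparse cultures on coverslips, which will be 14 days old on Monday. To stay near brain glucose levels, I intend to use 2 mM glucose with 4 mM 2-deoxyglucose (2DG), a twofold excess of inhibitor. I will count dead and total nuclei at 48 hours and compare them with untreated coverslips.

A quick run could persuade you that these neurons cannot survive glycolytic inhibition, when the outcome depends on the concentrations you picked. At a fixed 1:2 ratio, death at 48 hours rises as both sugars fall, yet 10 mM glucose with 20 mM 2DG leaves survival at control levels. The evidence is limited, so trust the direction without assuming a threshold. Testing 2 mM glucose alone would not reliably warn you, since it causes no clear extra death.

Start at 10/20 mM, which works in Neurobasal A with B-27. Run it beside normal medium and 10 mM glucose with 20 mM mannitol, which matches osmolarity. Divide propidium iodide-positive nuclei by Hoechst-positive nuclei at 48 and 96 hours, across independent preparations. After two hours, check sister wells for a lower NADH/NAD+ ratio than in the mannitol control, an indirect sign of inhibition.

If brain-like glucose matters to you, add 2/4 mM as a separate arm with its own control. Base your main experiment on 10/20 mM once it passes both checks, and report the absolute concentrations.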